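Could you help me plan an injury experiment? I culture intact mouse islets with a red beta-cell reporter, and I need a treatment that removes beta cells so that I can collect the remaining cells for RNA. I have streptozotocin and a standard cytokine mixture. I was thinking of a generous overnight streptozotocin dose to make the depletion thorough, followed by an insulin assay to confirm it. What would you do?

The usual approach is to dose heavily and trust GLUT2 uptake to confine the damage, but in cultured islets that can destroy the cells you hope to collect. Over 16 hours, selective injury occurs around 1 mM, and just 1.5 mM can leave hardly anything alive. Insulin falls either way. Cytokines offer no escape, since they also kill non-beta cells.

Those concentrations come from a single laboratory, so find your own window:

1. After a day or two of rest, give 70–100 islets per group vehicle or 0.5, 1.0 or 1.5 mM fresh streptozotocin for 16 hours.
2. Photograph them, trypsinise them and add back their medium to recover shed cells.
3. Using flow cytometry and a bright viability dye, count live reporter-positive, live reporter-negative and dead cells.
4. Express each live group as a percentage of that whole total, then divide by the corresponding vehicle percentage. Check recovery with counting beads.

Collect RNA at a dose that lowers the beta ratio while leaving the non-beta ratio close to one. If both decline, use less.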